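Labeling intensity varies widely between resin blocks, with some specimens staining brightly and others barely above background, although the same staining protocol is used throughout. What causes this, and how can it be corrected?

The likeliest cause is variation in fixation or embedding, which changes how much antigen remains accessible. First, stain fresh sections from bright and dim blocks on one coverslip, including a robust antibody against an abundant protein. If the difference disappears, look at section storage, drying during staining or reagent batches. If it persists, consider these in order:

1. Fixation differed. Longer fixation or more glutaraldehyde masks epitopes, often some more than others. Standardize the time and fixative, and keep pieces under 1 mm thick. For existing blocks, try pH 6 citrate on sections at 95 °C for ten minutes. Recovery supports masking.

2. Fixation was delayed. Poor morphology with toluidine blue is the clue. Degraded antigen can't be recovered, so fix promptly and exclude badly affected specimens. If the dim blocks are autopsy brain, try other clones on them first, since one clone can fail there while others still label the same protein.

3. Embedding differed. Suspect this if brightness follows processing batch, or dim blocks cut differently. Use fresh resin, consistent dehydration and infiltration, and a controlled cure, typically 50 to 55 °C for 24 hours in sealed capsules for LR White.

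If only your target varies and both tissue history and processing were matched, the difference may be biological. For blocks that stay dim, try overnight primary incubation at 4 °C or an antibody against another epitope, treating all compared specimens alike. Include a reference section in every run, and remember that normalization can't rescue signal lost in background.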